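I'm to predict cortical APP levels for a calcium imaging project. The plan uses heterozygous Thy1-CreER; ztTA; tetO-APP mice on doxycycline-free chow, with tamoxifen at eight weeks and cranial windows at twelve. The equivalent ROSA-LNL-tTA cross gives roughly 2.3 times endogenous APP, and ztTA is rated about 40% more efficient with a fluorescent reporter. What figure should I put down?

Lingering suppression of tTA would be the usual concern, but these mice get no doxycycline. The awkward part is carrying an efficiency ratio from one multistep system into another. Multiplication assumes that every step still operates, and with new partners one may not operate at all.

Scaling the added APP by 1.4 would give me a total near 2.8. If the true value were 1, we'd attribute ordinary calcium activity to neurons supposedly loaded with APP.

And about 1 is what I should write. No calculation would tell me this, but with this driver and responder ztTA yields no detectable cortical transgene. That rests on a single laboratory's experience and has no known explanation, so I'll label it "endogenous until shown otherwise". I'll recommend moving to ROSA-LNL-tTA for its two- to threefold expression. Before any surgery, I want about four induced triples and four of each control, harvested two weeks after tamoxifen, with 6E10 and a positive lysate to establish presence, and Y188 to establish amount.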